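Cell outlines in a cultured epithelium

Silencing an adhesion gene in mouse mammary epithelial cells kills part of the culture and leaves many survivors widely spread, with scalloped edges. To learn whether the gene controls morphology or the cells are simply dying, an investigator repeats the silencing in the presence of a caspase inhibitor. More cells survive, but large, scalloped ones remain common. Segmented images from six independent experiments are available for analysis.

Declaring these changes independent of apoptosis would credit the silencing with anything the inhibitor did by itself. In fly intestinal stem cells, the apoptosis inhibitor DIAP1 can cause enlargement unaided, and larger cells have more convoluted outlines. Blocking death can therefore create the appearance of a lasting defect. The evidence is narrow and does not cover drugs or mouse cells, so both effects must be checked in the culture at hand.

1. Grow four groups in parallel: control, inhibitor only, silenced, and silenced with inhibitor. The inhibitor-only group matters most, because it is the baseline for persistence. Match vehicle and timing, and verify that apoptosis is reduced.
2. Record each cell's area, aspect ratio (major/minor axis), and form factor (4π × area/perimeter²). A lower form factor at an unchanged aspect ratio points to scalloping.
3. Examine the area distributions. If the drug enlarges cells, the combined treatment must exceed that enlargement to support an apoptosis-independent size effect. Equal enlargement settles nothing.
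4. Plot form factor against area and obtain a Spearman correlation for each group. If they are unrelated, or the area distributions agree, shapes can be compared directly.
5. Otherwise, keep cells in an area interval common to all groups, confirm that their sizes are similar, and state how many remain. Subtracting the inhibitor-only mean is unreliable, because silencing may alter how strongly shape follows size.
6. Test the combined treatment against inhibitor only for persistence, and against silencing only for rescue. Use one median per group per independent experiment, keeping groups from the same experiment paired.
7. Repeat with other interval limits. Present the all-cell results as well, since spreading may be a real consequence of losing the gene.

Apoptosis is unlikely to be the main cause if, at equal size, silenced cells are similarly scalloped with and without the drug, and more scalloped than cells given only the drug. Other kinds of cell death are not excluded.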